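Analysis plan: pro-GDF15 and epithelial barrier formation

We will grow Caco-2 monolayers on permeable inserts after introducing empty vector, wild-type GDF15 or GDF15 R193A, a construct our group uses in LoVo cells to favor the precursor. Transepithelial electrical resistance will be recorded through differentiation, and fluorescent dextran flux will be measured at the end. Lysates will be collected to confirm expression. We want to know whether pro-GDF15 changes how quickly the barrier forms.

Interpretation will depend chiefly on which forms of GDF15 these monolayers release. R193A reduces mature protein and increases precursor in the medium of LoVo, SW480 and HCT116, yet Caco-2 expressing the same mutant still yields a mature-sized band. Experience in LoVo therefore cannot qualify it as a precursor-only reagent for this study, and we will assess processing before analyzing the barrier data.

Step 1. We will express C-terminally tagged wild type and R193A in parallel Caco-2 cultures and collect the conditioned media. The planned lysates will document expression only. In these colorectal lines even wild-type lysate contains almost nothing but precursor, so a clean mutant lysate would say little about the block.

Step 2. Both media will be run on a single reducing blot and probed for the tag. The Caco-2 band might be the cells' own GDF15, and tag detection excludes that source. The wild-type lane will show where mature protein runs.

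Step 3. A mature-sized tagged band in the mutant lane as well as the wild-type lane will be scored as an incomplete block.

Step 4. If that band is present, we will first try a scan of the whole precursor, including the mature domain, for backup convertase motifs, defined as two arginines separated by two residues. Matches, such as the one at residues 209–212, will be listed as candidates, since a scan cannot show that Caco-2 cuts them.

Step 5. Resistance over time and endpoint flux will be compared among the three groups, with independent experiments as the unit of replication.

Step 6. We will describe R193A as precursor-only if the blot shows negligible mature protein from it in our Caco-2. In every other case, we will call it processing-impaired at most and report any barrier change as an effect of R193A expression, without assigning it to the precursor alone.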